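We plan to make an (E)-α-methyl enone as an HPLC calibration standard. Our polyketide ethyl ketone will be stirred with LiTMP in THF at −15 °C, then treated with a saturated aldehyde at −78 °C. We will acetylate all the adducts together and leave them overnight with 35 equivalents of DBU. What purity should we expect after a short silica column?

Your purity depends on the last reaction turning several intermediates into one product. Unless they all favour that product, or the products equilibrate, the outcome retains a trace of how the mixture was made. Your stir at −15 °C probably alters the aldol diastereomer ratio, and you should plan for roughly 3:1 E/Z. If that were weighed out as pure E and the isomers resolved on HPLC, your unknowns would read about a third too high.

With these ketones, enolization above −30 °C costs E selectivity two steps later, and neither recooling nor excess DBU is a dependable repair. Instead, enolize for 30 minutes at −78 °C and 20 minutes at an internal −50 °C, then recool for the aldehyde. That should give excellent E selectivity. Integrate the β-vinyl NMR signals, with E normally downfield, before assigning the standard a purity.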